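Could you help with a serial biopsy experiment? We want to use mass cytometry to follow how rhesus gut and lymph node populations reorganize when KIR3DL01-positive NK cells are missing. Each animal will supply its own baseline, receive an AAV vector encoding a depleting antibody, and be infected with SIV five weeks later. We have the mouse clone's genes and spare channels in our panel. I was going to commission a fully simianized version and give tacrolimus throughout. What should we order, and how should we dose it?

Order a simple mouse–rhesus chimera and pilot it without tacrolimus. Mouse variable domains do not inevitably provoke enough anti-drug antibody (ADA) to end expression, and this subset can be depleted for months in SIV-infected rhesus macaques without drugs. Simianization offers no guarantee, while tacrolimus would alter the populations you want to map.

1. Keep both variable domains unchanged and attach rhesus constant regions, using IgG1 with M428L/N434S. Add a C9 tag to the heavy chain's C terminus.
2. Drive expression with a CMV enhancer/chicken β-actin promoter. Separate the chains with a furin site and P2A, and place three tandem miR-142 target sites in the 3′ untranslated region.
3. Compare combinations of native and codon-optimized chains, and package the best expresser in AAV9.
4. Pick two or three AAV9-seronegative animals whose KIR3DL01 allotypes all bind your clone.
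5. Give 3 × 10^12 genome copies/kg in PBS as six 0.5 mL injections, two each in deltoid, quadriceps and biceps. Infect at week five, as in the main experiment, because the reason for the weak ADA response is unknown and could involve SIV.
6. Assign a spare channel to the tag, so that coated cells are not mistaken for missing ones. Track this staining, target counts, serum antibody and ADA through week 13.

Expect near-complete loss from blood within two weeks and roughly 90% loss from nodes and gut within three. Coated cells may appear briefly at week one, and ADA may rise modestly around week seven before receding.

If antibody collapses as ADA climbs, try another clone, grafting or immunosuppression. If neither is detectable, check the vector, and if tagged cells linger, try another antibody. If antibody settles at a plateau and the subset stays absent, start the biopsy series with the chimera alone.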